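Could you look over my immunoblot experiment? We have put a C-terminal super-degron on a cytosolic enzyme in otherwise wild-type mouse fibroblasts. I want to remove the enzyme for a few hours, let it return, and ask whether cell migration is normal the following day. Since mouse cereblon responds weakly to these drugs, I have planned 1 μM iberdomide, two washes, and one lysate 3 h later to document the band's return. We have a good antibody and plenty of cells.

Change the concentration first, and build the experiment around 10 nM. With tagged EGFP in mouse cells, 0.1–1 μM produces a temporary return at 3 h after washout and another decline by 6 h. Your single lysate could show a reassuring band that fades before the migration assay. A second wash does not cure this. Drug lingering in the cells is a possible explanation, though it has not been established.

You will give up little depletion. Even with wild-type cereblon, 10 nM halves the reporter in about half an hour and removes close to nine tenths in 6 h. A hundred times more is hardly quicker.

1. Treat parallel dishes for 6 h with 1, 3, 10 or 30 nM. Take every concentration through the entire recovery period, since nobody has mapped where relapse begins between 10 and 100 nM.
2. Rinse and add drug-free medium. Wash vehicle dishes in the same way, and leave another set in drug throughout.
3. Make lysates before dosing and at 0, 3, 6 and 24 h after the wash. Do not skip 6 h, because that is where a reversal shows.
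4. Blot within the linear detection range. Subtract local background from each enzyme band, divide by the lane's total protein signal, and divide by the corresponding vehicle value.
5. Select the smallest dose that removes enough enzyme and gives 6 h and 24 h values close to or above the 3 h value. If the band fades again, reduce the dose before trying extra washes.
6. Run the migration assay at that dose, with a matching lysate.

Plan for incomplete restoration. EGFP returns to around 70% within 3 h of a 10 nM pulse ending and is at a similar level next day. Your enzyme may differ in both removal and return, and some targets barely degrade with wild-type mouse cereblon, so let your own blots settle both points.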